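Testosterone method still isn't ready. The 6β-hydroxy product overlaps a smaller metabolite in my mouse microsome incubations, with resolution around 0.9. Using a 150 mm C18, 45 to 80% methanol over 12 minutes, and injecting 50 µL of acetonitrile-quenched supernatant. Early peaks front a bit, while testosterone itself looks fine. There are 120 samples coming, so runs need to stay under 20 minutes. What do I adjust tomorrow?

Fix the injection first. Fifty microlitres of acetonitrile-rich supernatant is a stronger solvent than 45% methanol, so early metabolites spread down the column while the more retained testosterone refocuses. That fits your fronting and may account for most of the overlap.

Work through these with a pooled incubation, stopping once resolution reaches 1.5:

1. Inject 10 µL. If the peaks sharpen, dilute the supernatant with two volumes of water and inject 100 µL, loop permitting. Assuming a 1:1 quench and a 4.6 mm column, this gives about 17% acetonitrile and two thirds of your present load. If you need more signal, dry it down and redissolve in 30% methanol.

2. If the peaks are symmetrical but still overlap, flatten the early gradient. At 1 mL/min, try 40 to 55% methanol over 10 minutes, rise to 85% by 12, hold until 14.5, then re-equilibrate until 19. Check that testosterone and androstenedione both elute within the run.

3. Compare 30 and 40 °C, since temperature can shift the spacing of hydroxytestosterone isomers.

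4. Change selectivity with acetonitrile, starting around 25 to 55% over 12 minutes. A biphenyl column with methanol is the fallback.

If even a small injection of standard in starting mobile phase fronts, replace the guard and try another column before adjusting anything else.

Mouse microsomes make several products that can run near 6β, including 7α- and 15α-hydroxytestosterone, so spike in those standards if you have them. A control without NADPH will confirm that the neighbour really is a metabolite.

Before committing the samples, prepare calibrators in the same matrix and final solvent, and spin again after dilution. The batch will take about 40 hours plus standards, so keep the vials sealed and cool, and reinject the pool every 15 to 20 samples to catch drift.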